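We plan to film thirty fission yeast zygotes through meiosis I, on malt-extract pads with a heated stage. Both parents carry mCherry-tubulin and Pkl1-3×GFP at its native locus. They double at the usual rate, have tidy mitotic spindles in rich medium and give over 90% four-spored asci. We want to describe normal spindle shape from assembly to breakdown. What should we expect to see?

You are asking a protein with a bulky addition to show you normal behaviour, in a process that your checks never watched. Such additions can weaken a protein's interactions without removing it from view. Electrophysiologists meet this when a fluorescent partner joined straight onto a light-driven pump abolishes its current.

Your three GFPs sit on a motor whose loss lets microtubules protrude from the poles. You therefore risk describing a partial mutant as normal.

With this fusion, expect normal initial assembly, then an unusually long metaphase with a short spindle, then anaphase B protrusions in virtually every zygote. Rich-medium mitosis and spore counts conceal the defect, and why meiosis I is more sensitive remains unproven. Add a strain with untagged Pkl1, and film both every minute for three to four hours in rich-medium mitosis, mitosis on the pad and meiosis I. Compare them phase by phase, and base your description on the untagged motor. If you want Pkl1 intensities, take them one minute before the metaphase plateau, normalised to tubulin.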